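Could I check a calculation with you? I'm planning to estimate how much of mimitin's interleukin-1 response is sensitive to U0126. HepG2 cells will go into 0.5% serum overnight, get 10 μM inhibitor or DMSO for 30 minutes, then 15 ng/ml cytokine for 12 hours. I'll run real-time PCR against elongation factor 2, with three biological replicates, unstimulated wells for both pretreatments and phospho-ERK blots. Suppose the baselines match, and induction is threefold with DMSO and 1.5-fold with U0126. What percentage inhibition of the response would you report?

The response is the rise above the unstimulated level, so I would subtract the baseline before comparing. Your baselines match, which means U0126 isn't shifting resting expression and both fold changes are on the same scale. With baseline set to 1, interleukin-1 adds 3 − 1 = 2 units with DMSO and 1.5 − 1 = 0.5 units with U0126. A quarter of the response therefore remains.

Dividing 1.5 by 3 would suggest 50%, but that is the reduction in total mimitin mRNA in stimulated cells, including the basal portion. By that calculation, even a complete block of induction would score only 67%.

I would do the calculation on linear, normalised expression values for each biological replicate and give the mean and spread, with the phospho-ERK blots showing how completely the pathway was blocked. For your numbers, it is 100 × (1 − 0.5/2), so I would report 75% inhibition of the interleukin-1-induced rise in mimitin mRNA at 12 hours.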